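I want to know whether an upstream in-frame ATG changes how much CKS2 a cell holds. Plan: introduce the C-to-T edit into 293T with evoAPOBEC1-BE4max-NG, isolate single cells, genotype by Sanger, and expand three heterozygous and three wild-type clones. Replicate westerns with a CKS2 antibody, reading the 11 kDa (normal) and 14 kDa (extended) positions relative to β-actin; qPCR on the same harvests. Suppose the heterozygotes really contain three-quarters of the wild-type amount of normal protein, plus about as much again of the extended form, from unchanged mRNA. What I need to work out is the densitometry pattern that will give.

Let the wild-type 11 kDa signal, divided by β-actin, equal 1. The heterozygotes then contain 0.75 units of normal protein and about 0.75 units of extended protein. The extension retains the normal sequence, so an antibody to a shared epitope should detect both denatured forms about equally per molecule. The greater mass does not itself give more signal.

One concern is whether the bands are really CKS2. An unrelated protein at 14 kDa would appear in the wild-type clones too, so a band confined to all three heterozygotes, at the predicted size, is hard to explain by cross-reaction. Background at 11 kDa is less visible, and the credible candidate is the similarly sized paralogue CKS1B. If it contributed as much signal as wild-type CKS2, the heterozygote bands would read about 0.88 and 0.38, totalling 1.25. That would shrink the increase without reversing it, and it requires an antibody that barely distinguishes the paralogues. A 10% contribution would only move the total to about 1.45. An antibody validated against CKS1B, or a CKS2 knockdown lane, covers this.

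Small proteins can also pass through the membrane during transfer. Loss of normal protein cancels when the same band is compared between genotypes, but better retention of the extended form could inflate its share. With a 0.2 μm membrane and a suitable transfer, the difference between these similar sizes should be modest.

The expected pattern is therefore a single 11 kDa band at 1.0 in wild-type clones, with essentially nothing at 14 kDa, and two roughly equal bands of about 0.75 each in heterozygotes. Their sum is about 1.5 times wild type, while qPCR remains near 1.0. The bands should be reported separately and summed, because the 11 kDa band alone would show a 25% fall when total CKS2 has risen by about half.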